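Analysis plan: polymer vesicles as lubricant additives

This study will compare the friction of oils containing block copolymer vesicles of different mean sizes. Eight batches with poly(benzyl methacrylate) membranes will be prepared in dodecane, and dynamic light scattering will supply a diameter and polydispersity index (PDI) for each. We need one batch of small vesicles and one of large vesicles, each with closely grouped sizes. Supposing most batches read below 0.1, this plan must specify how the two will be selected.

**Basis for selection.** Batches will be selected on morphology and measured radius spread. In aqueous PHPMA block copolymer dispersions, mixtures of spheres and vesicles can give the same PDI below 0.1 as uniform vesicles. Whether this extends to our polymer in oil is unsettled, so low PDIs will be treated as provisional. An unnoticed mixture would confound the effect of size with that of shape.

**1. Screening.** We will record diameter and PDI, starting at 0.1% w/w in dodecane and using that solvent's viscosity and refractive index. These readings will shortlist candidates in each size class without ranking them.

**2. Morphology.** Every candidate will be imaged by transmission electron microscopy across several fields. Batches with mixed shapes or widely varying sizes will be excluded regardless of PDI. This is the main safeguard, and it will precede any spending on beamtime. Uniform-looking batches will advance to a width measurement.

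**3. X-ray measurement.** We will collect small-angle X-ray scattering data, starting at 1.0% w/w, and inspect the curves for the multiple fringes that accompany narrow distributions. A synchrotron will be used if laboratory data cannot resolve the vesicle radius. Should suitable data be unavailable, we will first try measuring several hundred vesicles per batch in micrographs, using cryogenic imaging where the solvent permits.

**4. Fitting.** The vesicle model will have Gaussian distributions of radius and membrane thickness, with scattering contrasts appropriate to our polymer and solvent. The structure factor will be set to 1 and the stabilizer radius of gyration fixed. Smeared points near the beamstop will be excluded.

**5. Reporting.** The primary measure will be the standard deviation of the mid-membrane radius as a percentage of its mean, listed alongside morphology and PDI. We will regard about 15% as relatively narrow and about 30% as broad.

**6. Decision.** Friction testing will use the vesicle-only batch with the lowest spread in each size class, with about 15% or less required for acceptance.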